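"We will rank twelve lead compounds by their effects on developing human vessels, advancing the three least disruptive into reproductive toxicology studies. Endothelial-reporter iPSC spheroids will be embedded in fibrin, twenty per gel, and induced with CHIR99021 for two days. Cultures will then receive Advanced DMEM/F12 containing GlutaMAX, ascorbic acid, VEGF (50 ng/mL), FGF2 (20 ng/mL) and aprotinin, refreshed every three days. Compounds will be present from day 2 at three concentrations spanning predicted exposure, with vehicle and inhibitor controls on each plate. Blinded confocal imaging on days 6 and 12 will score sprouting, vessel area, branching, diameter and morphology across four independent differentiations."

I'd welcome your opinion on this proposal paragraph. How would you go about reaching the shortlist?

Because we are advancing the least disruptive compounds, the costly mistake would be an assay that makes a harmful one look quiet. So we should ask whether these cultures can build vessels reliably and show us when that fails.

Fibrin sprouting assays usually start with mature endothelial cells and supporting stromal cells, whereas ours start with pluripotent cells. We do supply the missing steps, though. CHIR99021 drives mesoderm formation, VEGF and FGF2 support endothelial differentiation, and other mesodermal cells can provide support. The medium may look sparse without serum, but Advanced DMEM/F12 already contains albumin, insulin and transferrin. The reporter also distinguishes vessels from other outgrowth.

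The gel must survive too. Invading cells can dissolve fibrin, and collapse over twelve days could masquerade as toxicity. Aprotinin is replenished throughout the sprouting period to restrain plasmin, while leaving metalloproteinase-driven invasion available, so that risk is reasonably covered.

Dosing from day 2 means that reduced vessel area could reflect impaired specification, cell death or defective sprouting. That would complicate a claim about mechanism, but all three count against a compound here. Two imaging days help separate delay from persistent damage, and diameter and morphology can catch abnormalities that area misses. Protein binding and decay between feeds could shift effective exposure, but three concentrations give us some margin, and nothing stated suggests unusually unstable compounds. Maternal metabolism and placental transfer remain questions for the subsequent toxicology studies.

One assumption remains untested: that a compound which is harmless in this medium would be harmless under other conditions that support vessels. Every well receives abundant VEGF and FGF2, so all four differentiations could share a blind spot. We might expect that omitting the factors would simply stop vessel growth, and reasoning takes us no further.

Tests on these cultures have indicated, however, that they build comparable networks without supplements, probably using their own factors. Those networks start inside the spheroids, while supplemented ones sprout outwards early. A compound can wreck vessels in one condition and largely spare them in the other, and which medium reveals more damage depends on the compound. Our three apparently safest leads could thus include one whose harm we never gave a chance to appear.

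Since the evidence is limited to a few compounds in one line, we should first verify that our spheroids vascularise in basal medium. Then I would screen all twelve both with and without VEGF and FGF2, keeping the doses and imaging days. We would compare each with its own medium's vehicle and shortlist the three whose worst disruption across both media is smallest.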